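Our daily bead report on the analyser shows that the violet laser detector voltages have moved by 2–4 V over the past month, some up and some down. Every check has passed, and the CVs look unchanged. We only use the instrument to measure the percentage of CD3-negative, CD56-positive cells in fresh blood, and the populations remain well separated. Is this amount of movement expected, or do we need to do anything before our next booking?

Yes, that is expected, and you don't need to do anything before your booking. The daily QC adjusts detector voltages to keep the beads on target, and 2 to 4 V on settings of typically several hundred volts is routine variation. With passing checks, unchanged CVs and well-separated populations, it won't meaningfully affect your NK percentages.

Carry on with the daily beads and your usual settings. I'd only contact the facility or engineer if the violet voltages start climbing steadily together, the CVs widen or a check still fails after a clean and repeat.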